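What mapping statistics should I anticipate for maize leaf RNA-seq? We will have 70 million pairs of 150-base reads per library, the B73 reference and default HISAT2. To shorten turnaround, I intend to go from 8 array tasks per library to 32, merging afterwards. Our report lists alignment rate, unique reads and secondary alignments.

**Best answer:** You are shrinking the share of data seen by a program with a memory. When earlier records inform later decisions, changing that share can change the decisions.

Each HISAT2 task remembers only the splice sites it has met. These probably serve mostly to add candidate locations, because in human data smaller chunks make some multimapped reads look unique. Your report may therefore seem to improve with no gain in accuracy.

My guess is a nearly flat alignment rate, around 1% more unique reads and several percent fewer secondary alignments. Don't expect four times the tasks to quadruple the distortion, which less than doubles for human reads. Maize and longer reads could behave differently, so run one library at 1, 8 and 32 tasks and compare those two counts. Then fix the lowest task count you can afford for all libraries, and get your speed from threads.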